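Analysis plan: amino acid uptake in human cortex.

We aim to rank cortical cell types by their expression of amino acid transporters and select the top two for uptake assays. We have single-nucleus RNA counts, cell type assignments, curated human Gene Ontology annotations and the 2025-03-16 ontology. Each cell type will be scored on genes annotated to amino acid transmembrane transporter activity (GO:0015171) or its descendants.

The gene set will be audited before scoring, because an is_a link can be wrong even when every annotation is right. This release places glutamate-gated ion channels (GO:0004970) beneath our root term, although they conduct inorganic ions. Humans have 18 ionotropic glutamate receptor genes, many strongly expressed in neurons, so the ranking could reflect synaptic signalling. Evidence filters cannot prevent this, since they assess only links between genes and terms.

1. We will list the root and its is_a descendants, with definitions and directly annotated genes.
2. For each contributing term, we will ask whether its definition requires an amino acid to cross a membrane. Failures will be traced towards the root to locate the faulty link.
3. We will subtract GO:0004970 and any other faulty term, each with its descendants.
4. We will collect genes directly annotated to the remaining terms, since previously propagated sets may carry the error. Any gene with independent, valid support will stay.
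5. We will tabulate gene families, confirming that the receptors are absent and known transporters such as SLC1A2 remain.

Only then will we freeze the set and rank cell types.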